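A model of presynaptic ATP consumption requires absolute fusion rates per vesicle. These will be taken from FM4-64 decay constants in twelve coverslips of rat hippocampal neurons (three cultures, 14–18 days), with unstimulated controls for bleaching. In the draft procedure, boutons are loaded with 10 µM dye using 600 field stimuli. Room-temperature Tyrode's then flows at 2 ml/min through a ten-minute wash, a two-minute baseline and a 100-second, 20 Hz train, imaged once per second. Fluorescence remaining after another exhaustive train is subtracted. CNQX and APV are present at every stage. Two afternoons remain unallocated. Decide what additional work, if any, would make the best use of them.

Suppose the twelve coverslips give clean exponentials with closely agreeing time constants. Bleaching could produce a decay, but your unstimulated controls measure that. Recurrent firing could add release you never commanded, but CNQX and APV suppress it throughout. Dye stranded outside the recycling pool could distort the plateau, and the final subtraction deals with that. Three cultures will give you a reasonable first view of biological variation, so more of the same would buy little.

Those tidy curves would also appear, though, if each fusion released only part of a vesicle's dye. FM4-64 has to leave the membrane and then escape the narrow spaces around the bouton. Until it does, it still fluoresces and can be taken up again. Flow at 2 ml/min clears the bath, but may not clear those spaces quickly, and the ten-minute wash does nothing for dye exposed during the train. Findings vary from lab to lab on whether clearance limits destaining under perfusion alone. Now suppose the decay is unexpectedly slow. You would read that as infrequent fusion, yet slow clearance would look the same. Nor would the exhaustive train reveal it, since repeated rounds of fusion eventually remove the dye anyway.

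In a comparison between conditions, some of this error might cancel. Your model takes the absolute number, so any underestimate passes straight into the ATP budget. I can't tell from the protocol how large it is, but you can test it by speeding up dye removal.

I would spend the two afternoons interleaving sister coverslips with and without a dye scavenger such as ADVASEP-7, at about 1 mM, present from the baseline through the train, with its own unstimulated controls. If the constants agree within the error your model tolerates, keep the draft procedure. If the scavenger speeds stimulated destaining, use it for all twelve coverslips and treat the rates as lower bounds, because the draft was probably limited by clearance and very brief fusions could still retain dye. That comparison is the one addition I would make.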